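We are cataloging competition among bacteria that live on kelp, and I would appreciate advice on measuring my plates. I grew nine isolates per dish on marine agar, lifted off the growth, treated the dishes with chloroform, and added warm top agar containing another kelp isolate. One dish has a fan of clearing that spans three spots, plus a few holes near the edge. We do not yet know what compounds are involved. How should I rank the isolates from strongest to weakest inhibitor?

The usual first move is to measure cleared area and divide it among the closest spots. That could give you three inhibitors where there is only one. Material that diffuses poorly may sit on the agar until your pour pushes it across the dish, so both the fan and the outlying holes could come from a single isolate. Their area would partly reflect how you poured.

Establish who is active first. Give each of those nine isolates its own dishes, outline the growth before lifting it, and process uninoculated dishes alongside. Believe inhibition that keeps appearing, even if it never looks the same twice.

Pour replicates gently from different marked edges. This explanation rests on limited observations of Bacteroides peptides, so it needs checking in marine bacteria. Fans that turn with the pour support it, while similar holes in the blanks implicate the top agar. Wider spacing is no substitute, as no safe distance is known.

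Report irregular clearing as present or absent. For a ranking, titrate comparably prepared extracts in broth against solvent controls. The fan alone does not show that your compound is a peptide.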